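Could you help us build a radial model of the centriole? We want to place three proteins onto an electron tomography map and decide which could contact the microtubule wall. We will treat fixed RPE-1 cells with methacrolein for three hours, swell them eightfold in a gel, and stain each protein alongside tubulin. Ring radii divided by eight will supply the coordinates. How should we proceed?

Shorten the methacrolein step to 7–10 minutes, at 0.1% and 37 °C, and wash promptly in PBS before gelation. Three hours holds centrioles to roughly fivefold expansion, so your coordinates would land about 40% too near the axis, suggesting false contacts. Even 20 minutes is too long.

The timing evidence is thin, so confirm it before modelling. Divide the mean tubulin diameter of about 20 end-on centrioles by an independent native value for that marker. Fit your proteins to the map only once this ratio matches the measured gel factor.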